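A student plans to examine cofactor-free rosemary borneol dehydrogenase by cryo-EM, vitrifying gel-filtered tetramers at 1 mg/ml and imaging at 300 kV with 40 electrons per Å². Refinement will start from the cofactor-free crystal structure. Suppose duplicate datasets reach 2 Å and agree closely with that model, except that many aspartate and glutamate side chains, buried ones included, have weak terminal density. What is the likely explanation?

Your two structures share the same protein and cofactor state, but differ in their surroundings and in the radiation used to see them. A thin film exposes particles to the air–water interface, while a crystal imposes packing contacts, so either could distort the enzyme. To explain this pattern, though, distortion would have to single out carboxylates throughout the protein, including its core, while leaving their neighbours in place. Close agreement at 2 Å makes that very unlikely. Bias from the starting model is also a poor explanation, since it would favour the side chains being present.

The radiation difference does not cancel. Forty electrons per Å² at 300 kV deposits roughly 150 MGy, well above a typical crystallographic dose. Aspartate and glutamate are among the first residues damaged, through decarboxylation, and burial does not reliably protect them. Dose weighting only partly compensates, and duplicate datasets would reproduce the loss. In addition, X-rays report electron density, whereas electrons report electrostatic potential. Negatively charged oxygens scatter electrons less positively at low resolution, so even intact carboxylates can look weak.

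The likely explanation is therefore ordinary electron-beam damage to carboxylates, with a contribution from their negative charge, in an enzyme whose structure is essentially the same by both methods. The student can reconstruct from the first few electrons per Å² of the existing movies and compare with later frames. Density that fades with dose indicates damage, while weakness from the outset suggests charge or very early damage. I would keep the side chains in the model.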